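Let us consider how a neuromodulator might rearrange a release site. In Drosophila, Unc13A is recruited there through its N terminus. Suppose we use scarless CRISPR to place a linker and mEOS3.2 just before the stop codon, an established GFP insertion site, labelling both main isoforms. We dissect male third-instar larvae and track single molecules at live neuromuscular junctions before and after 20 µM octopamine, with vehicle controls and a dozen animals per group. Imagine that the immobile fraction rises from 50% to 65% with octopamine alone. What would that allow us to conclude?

A fluorescent protein could disturb Unc13's function or position, making its movements unrepresentative. Here, however, the tag is at the C terminus, away from the N-terminal region that recruits Unc13A, at a site already used for GFP. It is attached through a linker, mEOS3.2 is monomeric and similar in size to GFP, and scarless editing preserves endogenous regulation. The same tag is also present before treatment and in vehicle controls. To produce this result, it would have to create an octopamine response that the native protein lacks, which is unlikely. Normal evoked transmission in the tagged line would be reassuring, but there is no particular reason to expect a defect.

Repeated imaging could also shift the apparent fraction, because bleaching depletes the label, fast molecules leave the focal plane, and dissected preparations change with time. Such effects would have to generate a rise of 15 percentage points only in the octopamine group. With matched imaging and analysis, the unchanged vehicle group argues strongly against them.

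The remaining issue is which molecules are being counted. The shared C terminus labels both Unc13A and Unc13B, so their tracks are indistinguishable. Unc13A is a plausible contributor, given its dominant role in evoked release, but the shift could involve either isoform or both. This limits the attribution without undermining the measured change.

The result would therefore support the conclusion that octopamine acutely shifts endogenous Unc13 towards a less mobile state at live larval junctions, raising the immobile share of tracked molecules from 50% to 65%. That is consistent with greater capture or stabilization at release sites. It would not by itself show that more molecules occupy those sites, that the N terminus mediates the change, or that immobilization increases release. A claim specifically about Unc13A would need isoform-specific labelling or a repeat without Unc13B.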